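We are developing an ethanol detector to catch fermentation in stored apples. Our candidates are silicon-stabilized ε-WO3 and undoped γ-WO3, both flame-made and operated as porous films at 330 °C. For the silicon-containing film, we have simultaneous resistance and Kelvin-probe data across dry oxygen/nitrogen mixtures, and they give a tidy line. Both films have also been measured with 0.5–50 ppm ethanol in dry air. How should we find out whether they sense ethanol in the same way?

Give each film its own oxygen test, because the ε-phase line cannot be transferred. Undoped γ-WO3 can show a non-monotonic dependence of resistance on work function as oxygen changes, leaving no band-bending reference at all. Molecular adsorption is the suspected reason, but evidence is sparse.

1. Validate the probe using SnO2.
2. Cycle oxygen over both films and inspect R and φ individually. Require reversible increases in both, plus linearity of ln R with φ. Present any failing series unfitted.
3. Fit each ethanol series to ln(R/R_air) = Δφ/(m × 52 meV). Acetone at fixed oxygen can stay log-linear despite a failed oxygen test, so check whether ethanol does too. If so, base your comparison on these slopes.
4. Treat m close to one as compatible with depletion control, without assuming constant affinity. If m is very low or φ plateaus while R falls, examine probe noise and obtain spectra before proposing a mechanism.

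Compare exact affinity shifts only if each film has a validated reference and an unchanged bulk.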